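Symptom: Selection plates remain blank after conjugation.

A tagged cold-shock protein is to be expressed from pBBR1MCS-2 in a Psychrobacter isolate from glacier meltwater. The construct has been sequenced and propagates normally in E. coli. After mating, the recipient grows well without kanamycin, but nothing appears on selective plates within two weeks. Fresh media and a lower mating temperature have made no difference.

**Possible cause:** The plasmid may be arriving but failing to replicate. A broad-host-range origin is no guarantee in Psychrobacter, and adjusting the mating cannot compensate. Reports from different laboratories are inconsistent, and at least one strain can be complemented using unmodified pBBR1MCS-2, so confirm the diagnosis in your isolate.

**Test:** Obtain a mobilizable native-replicon shuttle, or make one by adding a Psychrobacter plasmid's origin and replication gene, with its promoter, to pBBR1MCS-2. Preserve the backbone's functions and avoid modules similar to resident plasmids. Mate each empty vector into the isolate and score transconjugants per recipient.

- If only the shuttle succeeds, replication is implicated. Switch to it.
- If both succeed, investigate your insert.
- If both fail, check transfer with a permissive host, followed by selection, restriction and other replicons.

**Before recloning:** Extract intact plasmid from restreaked colonies. Culture them without antibiotic for the planned expression period, then score the share of colonies retaining resistance.

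**Prevention:** For any strain without an established vector, begin with a native replicon and validate it empty.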